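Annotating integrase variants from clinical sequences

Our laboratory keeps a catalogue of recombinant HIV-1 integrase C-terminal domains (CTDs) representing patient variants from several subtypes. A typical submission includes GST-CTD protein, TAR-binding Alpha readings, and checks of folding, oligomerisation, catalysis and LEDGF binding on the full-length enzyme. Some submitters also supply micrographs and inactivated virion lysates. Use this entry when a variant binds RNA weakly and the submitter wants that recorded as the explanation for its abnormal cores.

Always measure INI1/SMARCB1 binding before recording a cause. This host protein needs the same CTD residues as TAR, and the submitted checks cannot detect its loss. Even the familiar RNA-binding mutants K264A/K266A and R269A/K273A lose both interactions to a similar degree. Each new variant needs its own test.

1. Prepare INI1 residues 183–304 with a His-SUMO tag. The 183–265 fragment contains the Rpt1 binding domain but binds too poorly to substitute.

2. Run INI1 and biotinylated TAR Alpha assays together, since this comparison decides the annotation. Choose subsaturating concentrations from wild-type titrations, because saturation can conceal weakened binding. Use about 100 mM NaCl, as 500 mM weakens only the RNA interaction.

3. Calculate (variant − background)/(wild type − background) for each partner to put both on one scale. Include W235F as the control that keeps both interactions and W235E as the control that loses both.

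4. Check the overlap in the relevant subtype by competing TAR against INI1, and INI1 against TAR, on wild-type CTD. Fit four-parameter curves. Expect similar IC50 values and little effect from an unrelated stem-loop. Do not enter these values as affinities, because they depend on assay conditions.

5. Verify with full-length integrase by pull-down or co-immunoprecipitation, because isolated domains can behave differently. Where lysates exist, blot equal virion amounts for INI1 to assess incorporation.

6. Enter "RNA-selective" only when RNA binding falls and INI1 binding remains near wild type, allowing for replicate scatter and the W235F result. When both fall, enter "shared surface impaired, responsible partner unresolved". Current evidence neither identifies which partner drives maturation nor excludes additional ones.

7. Tell submitters of unresolved variants that an RNA explanation needs a mutant that separates the functions, or independent evidence. INI1 depletion alone will not supply it, because losing INI1 impairs particle production.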